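An ion-conductance microscopist would naturally assume that averaging scans at opposite voltages cancels the effect of surface charge. But the pipette that measures height hovers closer to strongly charged surfaces of either sign. These look too low, so a weakly charged layer on top looks too thick.

Microbiologists rank surfactant producers by halos on oil-misted agar. Yet a strain with a smaller halo can yield the most active extract, probably because its poorly soluble peptides stay close to home. Both readings contain a second property that nobody asked about.

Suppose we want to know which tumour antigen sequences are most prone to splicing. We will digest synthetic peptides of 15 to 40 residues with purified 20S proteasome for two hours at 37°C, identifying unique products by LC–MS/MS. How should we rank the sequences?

Our candidates also differ in a second property, and whenever that feeds a score, it can decide the ranking. For charge or mobility, read length. Products keeping an original end are about half spliced, against roughly 13% of internal products, probably because end fragments need just one cut and are plentiful. Longer substrates add only interior, so their spliced share tends to fall despite more possible pairings. We would wrongly crown the short peptides.

So separate the two classes, calling a product terminal if either partner includes the first or last residue, and rank on internal products. Digested synthesis impurities can mimic splicing and escape enzyme-free controls, so exclude junctions found in faulty precursors, and confirm key products with independently synthesized substrate.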